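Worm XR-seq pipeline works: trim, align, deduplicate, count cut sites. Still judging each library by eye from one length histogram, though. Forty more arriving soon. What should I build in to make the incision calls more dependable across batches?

The most useful addition is a check that read ends sit at the expected distance from the lesion, which a length histogram can't tell you.

1. Assuming UV damage, plot dipyrimidine frequency by position for each read length. Expect a clear peak several bases from the 3′ end, and record its position and enrichment over matched genomic background, since worm DNA is AT-rich.

2. Call 5′ and 3′ ends separately by strand, using reads with a plausibly placed lesion. Require an adapter match, and disable quality trimming and soft clipping, which move ends.

3. For each length, count how often the three genomic bases past the 3′ end match your adapter's start (usually TGG). PCR can misprime on such bases in unligated inserts, and trimming then removes them, faking a closer cut. If matches exceed chance, especially in short reads, drop matching reads at all lengths, and matching background sites.

4. Log median length, spread, unique mapping, duplication and usable reads. Add template versus coding strand ratios, compared within genotype and time point.

5. Deduplicate by UMI if available. Otherwise, compare calls with and without deduplication, because real hotspots produce identical reads.

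6. Compare replicate agreement with agreement between random halves of one library at equal depth. If both are poor, pool sites or use wider bins.

7. Include a common reference sample in each future batch, spread conditions across batches, and put batch in your model.

Set provisional limits from your best existing libraries, freeze the software versions, and collect everything in MultiQC before the forty arrive. Review flagged libraries before dropping them, as a repair mutant may fail for interesting reasons.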